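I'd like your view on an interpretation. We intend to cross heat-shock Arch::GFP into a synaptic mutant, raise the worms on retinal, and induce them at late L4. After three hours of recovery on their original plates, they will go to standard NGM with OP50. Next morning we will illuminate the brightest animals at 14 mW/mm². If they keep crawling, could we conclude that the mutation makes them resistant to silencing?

Your schedule ends the delivery of one component long before its partner has built up. Wherever the first is quickly lost, a system can make plenty of the second and still assemble almost nothing that works.

Here the retinal supply ends three hours after induction, when Arch has no visible effect yet. The unbound retinal is probably inadequate within about six hours of the move, while Arch activity takes about twelve hours from induction to develop. Wild-type worms keep crawling on this schedule too, so you would be crediting the mutation with a failure caused by the diet. Choosing bright animals offers no protection, because Arch::GFP glows about as well without retinal.

The feeding that counts is the feeding that overlaps with accumulated protein. Leave mutants and wild-type Arch carriers on bacteria with 500 µM retinal, in the dark at 20°C, until you test them side by side 12 to 24 hours after heat shock. If you need standard plates, transfer at 24 hours, since loaded Arch works for at least another day. Should any fluorescent animals fail after being taken off early, feed them retinal for three hours and retest. Resistance becomes a reasonable interpretation only if properly fed mutants keep moving while their controls stop.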